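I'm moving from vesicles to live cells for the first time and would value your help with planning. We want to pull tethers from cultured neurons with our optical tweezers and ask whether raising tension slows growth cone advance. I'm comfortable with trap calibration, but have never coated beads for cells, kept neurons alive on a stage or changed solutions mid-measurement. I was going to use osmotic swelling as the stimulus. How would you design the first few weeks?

I'd get neurons, tethers and perfusion working separately before combining them. Swelling is a reasonable start, but it is transient and also changes calcium and crowding, so measure tether force alongside advance.

Spend week one keeping growth cones moving on the stage for an hour. Chick DRG neurons on polylysine and laminin are forgiving. Use HEPES-buffered medium at 37°C, with an objective heater and a cover against evaporation.

In week two, pull tethers, practising on a cell line first. Incubate 1 to 2 µm polystyrene beads in 1 mg/ml concanavalin A, wash and block with BSA. Touch for a few seconds, pull 5 to 10 µm at 1 µm/s and hold. Expect roughly 5 to 15 pN. Doubled forces suggest multiple tethers, so reduce coating or contact time.

Use week three for isotonic exchanges by gravity or syringe pump, around 0.2 ml/min in a small chamber. Record an untethered bead to measure drag, and read forces with flow stopped.

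In week four, find your dose. Unlike vesicles, some cells can buffer even a halving of osmolarity with little change in tension. Evidence on this is mixed and neurons may need much less, so start at 25 to 30% lower osmolarity and step down, measuring the same cones before and after. Choose the mildest dose that reproducibly raises tether force, then record ten minutes each of baseline, swelling and recovery. Use reduced-salt medium with and without mannitol so the ions stay constant, and include trap-free cones to check for laser damage.

If tethers won't survive exchange, pull fresh ones afterwards. Tether force also reflects membrane attachment to the cortex, so report it as apparent tension.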